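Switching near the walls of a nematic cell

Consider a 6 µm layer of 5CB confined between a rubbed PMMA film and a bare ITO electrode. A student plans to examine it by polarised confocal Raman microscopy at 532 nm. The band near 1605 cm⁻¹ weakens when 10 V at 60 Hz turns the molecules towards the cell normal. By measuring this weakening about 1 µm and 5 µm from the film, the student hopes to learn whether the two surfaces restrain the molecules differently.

A band's measured intensity depends on both molecular orientation and collection efficiency, and switching alters both. In this cell, the raw off/on ratio is much greater by the polymer, but most of the difference is optical. Distortion or displacement of the focus by the changing refractive index is a likely cause, although transmission loss may contribute.

The remedy is an internal reference. Let S be the intensity near 1605 cm⁻¹ and N that of the 625 cm⁻¹ band in the same spectrum. Then

R = (S_off/N_off)/(S_on/N_on).

This equals the raw ratio divided by the optical factor N_off/N_on. Suppose, for illustration, that two raw ratios were 6 and 4, with optical factors of 1.8 and 1.2. Both would give an R of about 3.3, leaving no gap to explain.

The measurement has four stages. First, build the cell for viewing through a 0.15 mm coverslip and select a 25 µm pinhole. Thick glass sacrifices signal and depth resolution, and a 100 µm pinhole blurs polymer and liquid crystal together.

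Second, mark the interface by spin-coating the PMMA, about 0.5 µm thick, from ethyl acetate containing 0.326 mM [Fe(bipy)₃](BArF)₂. Depth is counted from the maximum of the marker's 1486 cm⁻¹ band.

Third, with polarisation parallel to the rubbing, collect replicate depth scans in both field states and normalise every spectrum.

Fourth, examine the scans. The chosen positions must be resolved and inside the 5CB, because overlapping foci give matching values regardless of anchoring. The reference is unaffected by rotating the polarisation in the plane, but it might respond to tilt. If its depth-integrated signal changes proportionally far more than the marker's, another reference must be validated.

The student should then assign a difference to reorientation only where it persists in R and is larger than the replicate noise.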